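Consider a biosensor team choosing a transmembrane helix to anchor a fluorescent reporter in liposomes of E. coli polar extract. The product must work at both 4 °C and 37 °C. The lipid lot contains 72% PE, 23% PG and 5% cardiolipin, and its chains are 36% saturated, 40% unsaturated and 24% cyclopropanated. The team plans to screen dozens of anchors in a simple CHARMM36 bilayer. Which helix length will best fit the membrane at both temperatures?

The preferred helix length follows the bilayer's hydrophobic thickness, so the membrane model must be settled first. A model that orders artificially at 4 °C will favor an anchor that is too long.

Selecting the commonest native lipids risks exactly this. The larger danger is excess saturation, since palmitoyl at each sn-1 position makes half the chains saturated and can cause partial gelation. A subtler error remains after saturation is corrected. With 18:1 Δ11 as the sole unsaturated chain, the tails lack their natural variety and pack too neatly. Non-native oleoyl, 18:1 Δ9, can compensate because its bend lies closer to the middle of the chain.

Begin by sorting all measured chains, however scarce, into the three classes. For a candidate mixture, a class's fraction is Σxᵢnᵢ/ΣxᵢNᵢ, where lipid i has mole fraction xᵢ and Nᵢ chains, nᵢ of them in that class. Fit these fractions while holding the headgroups at their measured values.

A convenient starting point is 72% POPE, 23% PG bearing two cy17:0 cis-9,10 chains, and 5% cardiolipin bearing one cy17:0, one oleoyl and two palmitoyl chains. The PG deliberately has no saturated chain, which brings saturation down to 39%. Splitting the PE into 66% POPE and 6% dioleoyl PE reaches this lot's 36:40:24 balance.

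Experience elsewhere is inconsistent, and experimental thicknesses are often too uncertain to rank models. The team should therefore simulate the full composition too, at several temperatures and with microsecond replicates at the lowest. Area, thickness and trans dihedral fraction should agree in both value and temperature slope, although the small model may be about 0.02 nm too thick when cold. Curvature at low temperature warns of ordering.

Only then should anchors be ranked, starting from about 0.15 nm of hydrophobic thickness per helical residue. Questions about leakage, compressibility or which lipids gather around the anchor still call for the full mixture.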